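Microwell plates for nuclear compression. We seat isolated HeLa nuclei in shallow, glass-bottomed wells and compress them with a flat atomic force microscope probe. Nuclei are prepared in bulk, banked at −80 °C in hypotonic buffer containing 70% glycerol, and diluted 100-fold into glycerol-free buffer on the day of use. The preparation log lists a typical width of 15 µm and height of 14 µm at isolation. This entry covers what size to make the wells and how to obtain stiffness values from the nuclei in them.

Logged dimensions come from the quality check made just after isolation, before any glycerol is added. Banked nuclei can remain roughly a quarter narrower and a third lower after dilution, so wells drawn from the log may be too wide to hold them and too deep for the probe to reach them.

1. Draft with corrected dimensions. Multiply fresh width by 0.74 and height by 0.67, giving about 11.1 and 9.4 µm here. Add clearance afterwards, so that it applies to the nuclei actually loaded.
2. Determine our own factors, because the defaults have little evidence behind them. Split a preparation and measure at least 20 fresh and 20 thawed nuclei in the final buffer on the well surface. Repeat at the working delay after thawing to detect any recovery.
3. Record width and height independently, since adhesion flattens nuclei. Width is the mean of the long and short optical axes. Height is the difference between probe contact positions on the nucleus and the neighbouring glass.
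4. Set the final wells from the thawed distribution. Individuals can differ by several micrometres, so consider several well sizes.
5. Fit each force curve with that nucleus's own geometry. With R as half its width and h as its height, the adhesive contact radius is √(R(2R − h)). Use a two-plate model that includes adhesion, because a contact patch exists before any load is applied.
6. Compare moduli only at matching storage history, indentation and frequency, and plot them against size. Apparent modulus tends to rise as radius falls, so shrinkage might double it. That is an extrapolation, which a fresh control will test. A soft, viscous response at shallow indentation can survive storage and does not show that size has.

Do not apply the default factors to fixed nuclei, nuclei frozen within cells or other storage media. Unattached nuclei may also be rounder.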